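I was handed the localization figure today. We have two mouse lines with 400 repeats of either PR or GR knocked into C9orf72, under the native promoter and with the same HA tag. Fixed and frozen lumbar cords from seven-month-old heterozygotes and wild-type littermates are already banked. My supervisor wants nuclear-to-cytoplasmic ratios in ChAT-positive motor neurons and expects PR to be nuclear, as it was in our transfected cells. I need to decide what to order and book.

A ratio needs real signal, and I should expect the PR sections to look like wild type. Our nuclear expectation comes from short, overexpressed repeats. Long polyPR at endogenous expression can escape both HA and PR antibodies even when polyGR stains well with that tag. The software would still give me ratios, but they would describe background. So I will start with the frozen cords.

First comes quantitative RT-PCR on sequence the lines share. One primer spans an upstream exon junction and the other sits in HA, which leaves out both the repeat and the normal allele. I will calculate 2^(−ΔΔCt), normalizing to a housekeeping gene and then to the GR line.

Matching RNA would not guarantee matching protein, so next I need denatured extracts. I will homogenize in RIPA with 2% SDS, sonicate, and centrifuge for 20 minutes at 13,000g at room temperature. The supernatants go into PR and GR electrochemiluminescence sandwich assays, with wild type for background and the other line for cross-reactivity. I cannot compare amounts across antibody pairs without calibration.

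Only then will I try both stains on a few slides. GR cord will control for anti-HA, and I will ask around for tissue with polyPR aggregates to control for anti-PR. Two blank stains would not be independent evidence of absence, because each depends on enough epitope being reachable after fixation.

Ratios get measured only where staining beats wild type. Positive lysate with blank sections gets written up as "expressed, localization unknown," with all three kinds of data together, and the motor neuron counts go ahead. Negative lysate sends me to check assay sensitivity and whether the repeat is intact.

This expectation rests on limited evidence, so the pilot is worth doing. No staining fix has been demonstrated, though, so I will hold off on booking weeks of confocal time.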